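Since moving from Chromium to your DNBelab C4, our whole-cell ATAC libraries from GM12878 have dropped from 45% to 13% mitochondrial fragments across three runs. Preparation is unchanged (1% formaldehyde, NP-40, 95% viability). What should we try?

My first suspect is the formaldehyde. It works on Chromium but gives low mitochondrial yields on C4, possibly because crosslinks obstruct PCR in the droplets. Try methanol, which doesn't crosslink, before adjusting formaldehyde concentration.

Fix washed cells in 1 mL of precooled absolute methanol for ten minutes on ice. Spin at 300 × g for five minutes at 4°C, wash in cold PBS, then permeabilize in 0.1% NP-40 for ten minutes on ice. Run it beside your current prep on the C4, comparing mitochondrial fraction and TSS enrichment.

Meanwhile, rule out a pipeline difference. Run raw reads from both platforms against the same NUMT-masked reference, counting chrM before filtering. If the gap closes, keep your prep.

If methanol doesn't help, check the kit's buffers, because Tween-20 and digitonin deplete mtDNA. Split one fixed batch, tagment in bulk with each platform's buffers, and compare by shallow sequencing. If C4 is low, try detergent-free wash and tagmentation buffers, and shorten lysis to one to three minutes.

Check absolute coverage too. Around 20× deduplicated per cell supports high-heteroplasmy variants, and deeper sequencing may get your existing libraries there if they aren't saturated.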